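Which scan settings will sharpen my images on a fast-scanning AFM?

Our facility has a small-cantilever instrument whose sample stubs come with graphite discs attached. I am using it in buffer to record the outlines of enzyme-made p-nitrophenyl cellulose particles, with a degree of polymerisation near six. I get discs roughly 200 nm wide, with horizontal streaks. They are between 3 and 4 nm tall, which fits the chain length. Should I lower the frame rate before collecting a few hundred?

Replace the graphite with mica before tuning anything. On graphite this material tends to give soft, circular features that the tip follows badly, whereas on mica it appears as rigid sheets. The heights differ by only about half a nanometre, so matching the chain length does not vouch for your outlines. A faster instrument still sees whatever the support presents.

Cleave the mica and leave it untreated. Apply 60 µL of a 4 mg/mL suspension in water per square centimetre, scaled to your stub, and air-dry for 16 hours at room temperature. Rinse with deionised water, blow off droplets gently with carbon dioxide, and cover with 50 mM sodium acetate, pH 5.0. Nobody can promise that dilute adsorption without drying will do as well, because it was not tested.

The evidence is limited and comes from ordinary tapping mode, so begin slowly at low force and check that both scan directions agree and edges survive repeated frames. Measure isolated sheets only, and report them as mica-bound, dried and rehydrated.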